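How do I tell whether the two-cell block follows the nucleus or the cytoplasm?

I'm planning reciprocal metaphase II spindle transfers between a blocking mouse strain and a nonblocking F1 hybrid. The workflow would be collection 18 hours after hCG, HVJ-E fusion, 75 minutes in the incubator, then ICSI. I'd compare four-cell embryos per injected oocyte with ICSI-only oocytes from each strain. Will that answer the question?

Your readout combines failure to fertilize with failure to pass the two-cell stage, and your workflow affects the first of these. When mouse oocytes are fused and rested ahead of ICSI, a portion leave metaphase II on their own, and normal fertilization drops by something like 20 percentage points. Your controls escape that penalty, so you could mistake it for a nuclear effect or incomplete cytoplasmic rescue.

Do ICSI on the recipient while it still has its own spindle. Move it straight to 2.5 µM cytochalasin B for 5–10 minutes, remove the spindle, fuse in the other strain's, and wash thoroughly. This keeps fertilization about level with plain ICSI.

Experience isn't uniform across labs, so split a few age-matched collections among this order, yours and ICSI alone. Tally survival and normal fertilization among survivors separately, and switch if injecting first is repeatedly better.

Then use a single order for both reciprocal combinations and for same-strain transfer controls. Select zygotes with two pronuclei and a second polar body, and compare the fraction of their two-cell embryos that reach four cells.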